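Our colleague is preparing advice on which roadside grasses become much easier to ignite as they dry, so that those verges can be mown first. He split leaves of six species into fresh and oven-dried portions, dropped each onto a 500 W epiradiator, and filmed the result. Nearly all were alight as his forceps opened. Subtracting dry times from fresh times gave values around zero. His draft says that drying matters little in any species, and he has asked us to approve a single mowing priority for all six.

Dropping leaves on the disc is the customary test, but it heats fine grass so strongly that fresh and dry blades can both ignite at once. Subtracting two times that are too short to measure gives about zero whatever moisture does. The draft's conclusion is therefore unsupported. Extra runs or a faster camera are unlikely to rescue it, because placing a sample takes as long as igniting it.

He should repeat the work with less heat reaching the leaves.

1. Mount 2-mm wire mesh about 1 cm over the disc as the sample support. This is the essential correction. Aim for a thermocouple reading of 370–400 °C at the bare mesh, with air rising steadily at 0.1 m/s.
2. Divide each plant's leaves in two. Seal the fresh portion and test it within 48 hours. Weigh the other, dry it at 70 °C for at least 48 hours, and reweigh it.
3. Prepare 0.2 g lots of 2-cm pieces. Less may fail to light, while more may make pile height matter.
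4. Try the thinnest dry and thickest fresh leaves first. Lift the mesh if flames are immediate, and lower it if leaves only smoulder. Then lock it in place and choose replication from the pilot variance.
5. Film at 25 frames per second and count from placement to first flame. Expect roughly 1–4 s, and check that values do not bunch at the timing limit.
6. For each plant, calculate moisture as (fresh mass − dry mass)/dry mass, and its effect as fresh delay minus dry delay.

These settings rest on limited evidence, so the pilot must confirm them on his equipment. A large drying effect may simply identify the species that was wettest when picked. He should also burn whole plants before turning leaf results into mowing priorities.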